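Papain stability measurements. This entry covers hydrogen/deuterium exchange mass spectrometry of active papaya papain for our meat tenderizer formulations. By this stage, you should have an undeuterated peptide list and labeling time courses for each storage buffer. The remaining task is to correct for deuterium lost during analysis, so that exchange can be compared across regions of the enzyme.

A peptide can be individually corrected only if it survives in the fully deuterated control. Active proteases can digest themselves during that preparation, even in 6 M guanidine.

1. Saturate folded papain with E-64 and verify inhibition by assay, because protection must precede unfolding. A 13-fold molar excess for 30 minutes at 25 °C is only a starting point.
2. Set up a solvent-only partner, because covalently bound E-64 shifts the catalytic peptide from its usual mass.
3. Hold both in 6 M deuterated guanidine with reductant for about three hours at 25 °C. Match the samples' deuterium fraction, quench and analysis so that the values are comparable.
4. Compare intensities with the undeuterated reference, since evidence for this problem is thin and papain may be unaffected. Inhibitor-rescued peptides containing papain's preferred sites indicate self-cleavage. Losses from both tubes suggest incomplete inhibition, aggregation or altered pepsin digestion.
5. Divide each peptide's mass gain by its gain in the control and multiply by 100. Use the inhibited tube for vulnerable peptides and its partner for any surviving catalytic peptide.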